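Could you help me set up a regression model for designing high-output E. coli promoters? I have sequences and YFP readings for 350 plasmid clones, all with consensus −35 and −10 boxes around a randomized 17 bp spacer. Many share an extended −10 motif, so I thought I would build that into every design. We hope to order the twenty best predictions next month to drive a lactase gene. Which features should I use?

A model fitted now could underestimate the attainable output, and your designs could include a brake. Promoters this close to optimal may prevent colony formation, leaving training data rich in weakened variants. The extended −10 motif helps poor promoters but may dampen consensus ones. Evidence for that is narrow, so check in your vector before ordering.

First, reassemble the library beside a 15 bp spacer version and a version lacking both boxes. Replicate all three with the same DNA input and competent cells. Divide library colony counts by control counts, and look for a deficit exceeding replicate variation.

Second, sequence several dozen clones from each. Two specified bases at a fixed position should occur in 1/16 of clones by chance, and the boxless library shows whether synthesis shifted that. Regression can overlook a motif that bright and dim clones share.

Third, fix the motif in an otherwise random library and see whether output falls.

If yield and composition match the controls, fit away. Otherwise, restrict the model's claims to recoverable promoters, and do not count on weaker translation to supply the missing ones.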